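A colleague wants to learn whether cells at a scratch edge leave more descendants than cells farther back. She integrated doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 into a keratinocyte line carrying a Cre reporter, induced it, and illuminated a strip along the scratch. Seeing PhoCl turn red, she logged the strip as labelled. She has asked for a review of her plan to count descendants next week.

Her Cre is tethered at both ends. In stable, inducible lines, that arrangement can photoconvert without recombining, so she may have no labelled descendants to count. Evidence is limited, and she should check the reporter itself.

For tracing, I recommend Cre-PhoCl-ERT2-linker-ERT2, with full-length Cre and nothing on its N-terminus. A single cleavage then sheds both anchors. Because dark leak would create false clones, she should titrate doxycycline from about 2-10 nM for 24 hours, wash, illuminate promptly, and compare with unlit cultures after five to six days.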